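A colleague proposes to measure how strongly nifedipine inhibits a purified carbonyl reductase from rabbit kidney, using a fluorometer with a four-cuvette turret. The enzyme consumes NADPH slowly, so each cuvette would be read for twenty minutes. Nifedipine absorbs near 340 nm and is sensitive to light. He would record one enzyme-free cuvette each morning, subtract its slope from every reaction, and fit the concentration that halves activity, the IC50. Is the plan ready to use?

Record enzyme-free blanks at several nifedipine doses before committing to the titration. In one session, collect replicate traces with and without enzyme at zero, middle and top doses, keeping the planned substrate concentration and illumination.

The reason comes from plate-reader assays of the enzyme AKR1C3 reducing etiocholanolone. There, some blanks lose NADPH fluorescence faster than the reactions, especially with high doses of the inhibitor indomethacin, and subtraction yields no IC50. Whether this carries over to nifedipine in cuvettes is unsettled, but slow turnover and a light-sensitive inhibitor both call for the check. If it does, a single morning blank would hide the problem, and he would count drift as activity.

He can keep the fluorometer if the blanks are equally bright across doses, with drift and scatter that are small beside the uninhibited rate. If nifedipine only dims the signal steadily, he should try NADPH standards at each dose and verify a few reactions by measuring product. If drift swamps the reaction, he should stop incubations while product is still accumulating linearly, quantify it by chromatography alongside blanks, and fit the IC50 to those amounts.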